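**Counting Golgi mini-stacks after nocodazole**

In cultured endothelial cells, nocodazole can leave Golgi mini-stacks paired as well as single, so treating each dispersed object as one mini-stack undercounts stacks and overstates the amount in each. Wherever objects are a mixture of singles and pairs, with a fraction f paired, the mean per object is 1 + f times the mean per stack.

About half the objects can fall into a two-stack length class, but how many of those are true pairs isn't established. Many may be large single stacks, or be lengthened by blur. Real pairs may be held by a stable link, or may just be temporary neighbors.

Pairing occurs in human umbilical vein endothelial cells given 1 μg/mL nocodazole for 24 hours, and the one-half figure applies after pretreatment with the phorbol ester PMA. Another cell type or drug regimen might well change the fraction. Results also differ between labs, so check your own cells before relying on any figure. By default, report values per object, and do not automatically divide by 1.5.

To check, plot unbinned length against integrated Golgi-marker intensity, using beads to gauge blur. A second population with about twice the length and signal suggests pairs; confirm a subset by super-resolution or electron microscopy. One narrow population needs no correction once confirmed as single stacks. If the distribution is broad and continuous, report per object or count resolved stacks.

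If you confirm pairs, the first thing to try is dividing each cell's total object signal by its estimated number of stacks. Assign each object of length L a count of n = max(1, round(L/l)), where l is the single-stack length, and sum the counts. About 0.6 μm is a starting value for l in endothelial cells, but calibrate it in your own setup. Round to the nearest integer, because rounding up with a unit near the median stack length would score about half of all single stacks as pairs.

The accuracy of these length-based counts isn't established, and mistaking large single stacks for pairs makes the amount per stack too low. Compare the result with an estimate from single-sized objects alone, see how far it moves when you vary l and the segmentation threshold, and report your measured pair fraction.

The usual approach is right for whole-cell totals, for ratios of two markers summed over the same objects, and for counting individually resolved stacks, as in electron tomography. If your conclusion depends on absolute stack numbers or amounts per stack, run the check and correct only by the pair fraction you measure. Otherwise, report per object and label the values that way.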